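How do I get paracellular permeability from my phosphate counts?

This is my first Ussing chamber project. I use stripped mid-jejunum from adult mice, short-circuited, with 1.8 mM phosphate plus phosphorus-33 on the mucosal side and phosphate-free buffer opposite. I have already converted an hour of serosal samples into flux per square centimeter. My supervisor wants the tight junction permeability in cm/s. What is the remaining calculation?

Most people would divide that flux by 1.8 mM, reasoning that jejunal NaPi-IIb is sparse and long since saturated. But saturation only means that the carrier cannot go faster. It could still account for half or more of your counts, so that quotient is an apparent total permeability.

You need another measurement. Mount adjacent pieces, run one your usual way, and give the other 1.8 mM labeled phosphate serosally with phosphate-free mucosal buffer. Keep both short-circuited. Diffusion has no preferred direction under these conditions, so matching fluxes support a passive interpretation.

If absorption wins, the difference estimates active transport, and you should calculate permeability from the serosal-to-mucosal flux. Express it in nmol/cm²/s and divide by 1,800 nmol/cm³ to get cm/s. The ratio of forward to reverse flux tells you how far the shortcut would have overshot.

There is too little evidence to borrow a correction factor, so determine that ratio, with a confidence interval, in your own mice. Strip and mount gently, because damaged edges inflate reverse flux, as does any secretion through cells.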